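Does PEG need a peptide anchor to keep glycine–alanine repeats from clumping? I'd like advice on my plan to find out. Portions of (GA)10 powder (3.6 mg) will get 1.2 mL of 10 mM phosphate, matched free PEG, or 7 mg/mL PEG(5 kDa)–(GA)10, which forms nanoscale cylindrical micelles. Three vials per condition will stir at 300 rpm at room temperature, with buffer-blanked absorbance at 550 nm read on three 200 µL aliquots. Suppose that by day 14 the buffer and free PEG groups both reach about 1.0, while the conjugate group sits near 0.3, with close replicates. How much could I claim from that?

Neither PEG nor this peptide absorbs at 550 nm, so your reading measures scattering, which is dominated by large aggregates. Nanoscale micelles scatter much less, though a buffer blank leaves their contribution in the signal. Could that mislead you? It would add to the conjugate group's reading, so it cannot explain a fall from 1.0 to 0.3. If anything, you would be understating the reduction, especially as those vials also contain extra peptide in the conjugate itself.

Free PEG matching buffer tells you that simply having the polymer in solution does nothing detectable. With close agreement among three separate vials per condition, you could claim that the conjugate lowers day-14 turbidity by about 70%, and that PEG needs to be attached to the peptide to suppress clumping under these conditions. That fits the (GA)10 block associating with free peptide while its PEG chain hinders growth into large particles. Report the figure as a reduction in turbidity, since scattering depends on particle size as well as aggregated mass.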